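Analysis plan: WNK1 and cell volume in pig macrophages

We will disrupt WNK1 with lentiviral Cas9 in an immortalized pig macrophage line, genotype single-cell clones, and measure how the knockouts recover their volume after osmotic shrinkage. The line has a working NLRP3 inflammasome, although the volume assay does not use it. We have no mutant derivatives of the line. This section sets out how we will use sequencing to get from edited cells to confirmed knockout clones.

Track the edits in bulk pools for three weeks before committing to cloning. In immortalized mouse bone marrow macrophages with an intact NLRP3 inflammasome, editing and cloning fail to recover Wnk1 nulls, whereas lines lacking NLRP3, ASC or caspase-1 yield them. The same loss is a risk in pig cells, and genotyping only the final clones would not distinguish it from poor editing.

We will edit one pool at WNK1 and another at a neutral locus. Around days 3, 10 and 21, we will sequence each target, calculate the fraction of reads with frameshifts, and blot for WNK1. The results will decide the next step.

1. If both loci edit poorly, we will fix delivery and repeat.
2. If WNK1 frameshifts stay abundant and the protein stays depleted, we will clone normally.
3. If only WNK1 frameshifts are scarce or declining, we will first make a matched ASC-deficient parent and repeat the test. We will clone from that parent if it rescues the edits, and otherwise delete WNK1 acutely just before measuring volume.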